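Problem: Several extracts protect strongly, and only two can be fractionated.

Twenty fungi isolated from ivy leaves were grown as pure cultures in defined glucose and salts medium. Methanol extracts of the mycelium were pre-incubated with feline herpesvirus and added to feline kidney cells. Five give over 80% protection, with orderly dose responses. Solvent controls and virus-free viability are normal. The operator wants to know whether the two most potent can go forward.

Action: Advance those two. Potency can mislead when alcoholic extracts come from green tissue, because traces of the chlorophyll product pheophorbide A may account for all their protection against an enveloped virus. There, you quantify the pigment and favor extracts that outperform the pure compound's curve. Reports of that effect are mixed, so check it in your assay if you ever extract the leaves themselves. These fungi make no chlorophyll, and their medium supplies none. Rank by effective non-toxic dose, confirm the leaders in a repeat run, and fractionate normally.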